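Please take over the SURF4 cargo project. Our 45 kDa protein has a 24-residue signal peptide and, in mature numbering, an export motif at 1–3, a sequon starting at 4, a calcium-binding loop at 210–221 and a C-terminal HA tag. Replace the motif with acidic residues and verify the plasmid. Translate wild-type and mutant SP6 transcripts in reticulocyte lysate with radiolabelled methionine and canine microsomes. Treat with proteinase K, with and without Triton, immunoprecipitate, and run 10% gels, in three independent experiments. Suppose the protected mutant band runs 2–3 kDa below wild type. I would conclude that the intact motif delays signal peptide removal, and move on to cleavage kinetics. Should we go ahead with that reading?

A 24-residue signal peptide contributes roughly 2.5 kDa, so its removal would fit the shift. Protease trimming of untranslocated material is an unlikely alternative, provided the band is protected without Triton and disappears with it. The calcium-binding loop is distant and identical in both constructs, so it should not separate them. Acidic substitutions can alter SDS binding, although they more often slow migration than speed it.

The sequon matters more. As the chain enters the microsome, its signal peptide holds the first mature residues close to the membrane. Oligosaccharyltransferase generally needs an asparagine roughly 12 to 14 residues beyond a membrane anchor, so position 4 is probably a poor substrate until cleavage frees it. The mutation then places acidic residues immediately beside that asparagine, where they could change how efficiently it is modified, though labs have reported mixed results on this. One N-glycan also adds roughly 2 to 3 kDa, and both glycosylated and unglycosylated chains would be protected and recovered through the HA tag.

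Both proteins could therefore be cleaved equally well, with the mutant running lower simply because it lacks the glycan. Moreover, if wild type did retain its signal peptide and consequently went unglycosylated, it could run almost level with a cleaved, glycosylated mutant. The proposed mechanism does not necessarily predict the observed gap, and a time course would inherit the same ambiguity.

There is a substantial risk of mistaking glycosylation for cleavage, and this gel almost certainly cannot distinguish them. Before starting kinetics, treat both protected immunoprecipitates with and without Endo H. Run them beside precursor and signal-less versions of each construct translated without microsomes, which also account for charge effects. If the gap collapses to the respective mature positions, glycosylation explains it. Pursue delayed cleavage only if deglycosylated wild type still matches its precursor while the mutant matches its mature form.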